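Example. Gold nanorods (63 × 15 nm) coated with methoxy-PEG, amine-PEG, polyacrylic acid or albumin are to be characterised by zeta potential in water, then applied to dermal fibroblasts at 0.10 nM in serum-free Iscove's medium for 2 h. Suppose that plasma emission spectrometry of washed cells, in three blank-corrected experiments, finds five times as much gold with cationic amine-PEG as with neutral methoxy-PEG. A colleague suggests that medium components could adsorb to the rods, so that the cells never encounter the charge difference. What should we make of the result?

The straightforward reading is that the cationic coating makes more gold associate with fibroblasts, as expected from attraction between protonated amines and the negatively charged cell surface.

For the colleague's suggestion to undo this, something in the medium would have to cover both kinds of rod and make their surfaces effectively alike. Serum proteins can substantially mask surface charge, but these exposures are serum-free. Iscove's medium consists mainly of salts, glucose, amino acids, vitamins and buffer. The cells will release little protein in 2 h compared with what serum would supply, and PEG resists its adsorption. Salts will screen the charge, so the zeta potentials in medium will be smaller in magnitude than those in water. However, the amines remain largely protonated at physiological pH and can still interact with the cell surface at close range, while methoxy-PEG has no such groups.

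The result itself also weighs against the suggestion. Both sets of rods have the same core, concentration, medium and exposure time. If adsorption had made their surfaces alike, it would have pushed the gold measurements together, yet they differ fivefold.

The straightforward reading holds. Under these serum-free conditions, cationic amine-PEG gives about five times as much cell-associated gold as neutral methoxy-PEG, counting both internalised rods and those bound firmly enough to survive washing.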